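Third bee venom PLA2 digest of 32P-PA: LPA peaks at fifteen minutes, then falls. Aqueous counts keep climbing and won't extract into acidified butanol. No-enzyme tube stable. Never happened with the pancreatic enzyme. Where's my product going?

It's probably becoming free 32P-phosphate and unlabelled monoglyceride. Bee venom contains an acid phosphatase that can contaminate PLA2 preparations and could dephosphorylate your LPA. The alternative is lysophospholipase activity, giving labelled glycerol 3-phosphate.

To distinguish them, add acidic ammonium molybdate to the aqueous phase and extract with isobutanol/toluene. Inorganic phosphate moves into the organic layer, while glycerol phosphate stays behind.

The simplest fix for either is returning to pancreatic enzyme, or buying a purer bee venom grade. If you must use this vial, work at pH 8.5 to 9 to suppress acid phosphatase and try 1 mM vanadate. Avoid fluoride and phosphate, which precipitate the calcium. Stop at 10 to 15 minutes with excess EDTA, acidify and extract immediately, then purify by TLC and redigest the leftover PA. Purify even if you see only one radioactive spot, since any monoglyceride extracts with the LPA unseen. Calculate yield from the counts recovered as LPA, because PA loss will overestimate it.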